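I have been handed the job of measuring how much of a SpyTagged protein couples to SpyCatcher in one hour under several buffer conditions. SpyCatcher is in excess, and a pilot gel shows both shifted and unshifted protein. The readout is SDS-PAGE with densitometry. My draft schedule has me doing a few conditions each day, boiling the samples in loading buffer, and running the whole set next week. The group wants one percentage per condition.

A shifted band tells me how much conjugate exists, but not when it formed. Coupling can apparently continue in boiled SDS samples, perhaps through SpyCatcher refolding, and reboiling cannot break the bond. My schedule could therefore flatter whichever conditions I test first.

I will run a gel every day instead and have it ready before the hour ends. I will add SDS buffer, heat at 95 °C for five minutes, and run at once. Each gel gets the same unreacted reference at equal loading. Coupling is then 1 − U/U0, where U and U0 are the unshifted intensities in the sample and reference.

The evidence is thin, and I do not know how the effect depends on time or temperature, so I cannot correct for it. If I must store samples, I will first split an incomplete reaction and compare an immediate run with the longest planned storage. I will also mix separately denatured partners and run them fresh and stored. Storage passes only if the split aliquots agree within replicate variation and the mixture shows negligible conjugate.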